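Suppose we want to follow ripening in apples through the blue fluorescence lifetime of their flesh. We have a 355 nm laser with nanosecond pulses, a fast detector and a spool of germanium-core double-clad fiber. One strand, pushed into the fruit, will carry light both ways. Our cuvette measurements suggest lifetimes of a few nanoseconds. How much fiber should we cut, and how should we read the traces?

Start with about 1.6 meters. The fiber fluoresces in the apple's bands, so filters fail, and you might want to cut it short. But if you launch into the inner cladding, the glow comes mostly from the entrance. Each meter then delays the apple's signal about ten nanoseconds behind that flash.

Averaging over both pulses would underestimate the lifetime. Instead, begin your window in the dip between them, and take the second pulse's baseline-corrected centroid minus the dye-calibrated instrument delay. Evidence comes from just one instrument, so check that a blank stays flat throughout your window.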